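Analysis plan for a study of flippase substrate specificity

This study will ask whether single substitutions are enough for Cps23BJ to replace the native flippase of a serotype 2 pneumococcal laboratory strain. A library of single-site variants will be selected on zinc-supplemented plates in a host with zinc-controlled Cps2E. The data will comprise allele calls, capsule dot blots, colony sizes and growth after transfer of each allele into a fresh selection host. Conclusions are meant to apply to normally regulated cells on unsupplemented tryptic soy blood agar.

Alleles that give capsule and rescue a fresh host will be treated as candidates. Those criteria screen out suppressors, but only about a third of Cps23BJ variants meeting them support growth when Cps2E has its native regulation. Classification will therefore rest on growth with native entry on the intended agar.

Each candidate will be introduced at the native flippase locus of a strain with unaltered cps2E and an inducible second copy of the native flippase, kept induced throughout construction. Serial dilutions will be spotted on tryptic soy blood agar with and without inducer. Every plate will include native flippase and unmutated Cps23BJ controls. Candidates growing without inducer will have the second copy deleted to exclude leaky expression, after which growth and capsule will be measured again.

Capsule yield will be reported but will not serve as a cutoff, because a flippase giving under half the normal amount can still sustain growth with native entry.

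If any variant grows and makes capsule after the deletion, we will conclude that a single substitution suffices for functional replacement. If none does, we will report that the recovered substitutions rescue only under the zinc selection conditions.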